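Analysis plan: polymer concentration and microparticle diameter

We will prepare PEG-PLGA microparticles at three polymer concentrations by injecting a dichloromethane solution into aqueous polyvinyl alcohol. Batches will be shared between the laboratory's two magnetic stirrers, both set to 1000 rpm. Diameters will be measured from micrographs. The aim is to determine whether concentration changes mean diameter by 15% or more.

Matching the speed setting is not sufficient grounds for pooling these batches. A change of stirrer alone can move the mean diameter of PEG-PLGA particles by about a third while barely altering their shape, and we could mistake that for an effect of concentration. The evidence is limited to one pair of models with one recipe and speed, and the cause is unresolved, so we will check our own pair as follows.

1. Label each physical stirrer and record it for every batch. Use the same stir bar, vessel and needle throughout.

2. Take the middle concentration as the reference. Make three independent batches on the first stirrer and measure at least 200 particles from each.

3. Calculate each batch's mean diameter and confirm that the means agree well within 15%. Use the scatter between batch means, since individual particles vary widely even when batches agree. Passing this step shows repeatability on that stirrer only.

4. Make and measure three reference batches on the second stirrer at the same setting. For all six batches, log the actual bar speed and bath temperature to reveal a unit running slow or warm.

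5. Average the three batch means for each stirrer. Express the gap as 100 × (second average − first average) / first average.

If the gap and the batch scatter are both well within 15%, we will treat the pair as interchangeable under these conditions and pool the results. Otherwise, if the gap exceeds the scatter and both units are needed, our first recourse will be to run every concentration on both and model batch mean diameter with terms for concentration, stirrer and their interaction. That raises three combinations to six. If the schedule cannot accommodate six, every batch in the comparison will be made on the first stirrer.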